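When larval brains from Drosophila pyridoxal kinase mutants are incubated in 1% glucose, standard colchicine treatment leaves spindles in about two fifths of mitotic cells, and some cells reach anaphase. Without added glucose, both mutant and wild-type brains lose their spindles. If you are collecting metaphases to compare chromosome breakage with and without sugar, the same colchicine treatment therefore does not guarantee the same arrest.

The resistance depends on added glucose and, at least partly, on the mutant's shortage of pyridoxal phosphate (PLP). The mechanism is unknown. Microtubules may become more stable through loss of tubulin's terminal tyrosine, or glucose may reduce how much colchicine the cells take up or retain.

Check the arrest directly. Incubate both genotypes, with and without 1% glucose, in 2 mL of 0.7% NaCl with 10% fetal bovine serum for four hours at 25°C. Add colchicine to 10 µM for the last 90 minutes, then fix. Look for anaphases, and immunostain parallel brains for tubulin to count the mitotic cells that retain spindles.

To reduce resistance, include 1.7 mM tyrosine (0.31 mg/mL) throughout the incubation. It roughly halves the fraction of cells with spindles, so expect some to remain. Glycine at the same concentration does not help. If you use tyrosine, give it to every group so that handling matches.

Tyrosine does not detectably change breakage in glucose-treated mutants, so surviving spindles alone are not a reason to discard counts made without it. The evidence is limited and a modest shift is not excluded, so score your own brains with and without it. Its known benefit is more complete spindle loss. It is not established that it makes aberration counts more accurate.

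Do not use PLP to improve the arrest. At 1 mM it also halves resistance, but it strongly suppresses the sugar-induced breakage that you are trying to measure. Reserve it for rescue controls.

The resistance and its partial reversal are established for one allele, dPdxk¹, under these conditions. Whether they extend to glucose-treated wild type, other sugars or other causes of PLP deficiency, such as vitamin B6 antagonists, is open. Check the arrest in every group whenever you study sugar together with PLP deficiency. Do not count on stronger or longer colchicine treatment to solve the problem.

If no spindles survive your usual treatment, change nothing. If they do, add tyrosine, and confirm against brains without it that breakage stays similar.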